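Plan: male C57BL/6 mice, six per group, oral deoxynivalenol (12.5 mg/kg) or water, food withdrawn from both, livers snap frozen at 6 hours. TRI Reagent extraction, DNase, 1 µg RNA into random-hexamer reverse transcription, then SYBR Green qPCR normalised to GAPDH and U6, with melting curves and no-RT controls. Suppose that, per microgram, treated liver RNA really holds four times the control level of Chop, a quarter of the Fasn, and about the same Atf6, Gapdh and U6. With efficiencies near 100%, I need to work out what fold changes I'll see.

Let's follow the signal from the tube. SYBR Green reports double-stranded DNA, and the threshold cycle tells us how much amplifiable template we started with. At 100% efficiency, each doubling of template brings that cycle forward by one. We load equal RNA, and random hexamers copy both the messenger RNAs and U6, which needs no poly(A) tail for this priming.

What else could give that signal? Genomic DNA and primer dimers could, and mouse Gapdh and U6 both have many genomic copies. A background equal to the control Fasn signal, for instance, would turn a true 0.25 into about 0.63. But we have DNase treatment, no-RT controls and melting curves, and a no-RT signal ten cycles later than the sample contributes only about 0.1%. With those checks clean, background won't move our answer.

Next we ask whether the references could create or hide a change. Deoxynivalenol stresses ribosomes and alters liver metabolism, so that is a fair question, and a twofold rise in both references would make Chop read 2, Fasn 0.125 and Atf6 0.5. Here, though, we have specified that Gapdh and U6 stay about the same per microgram, which is exactly the condition normalisation needs. Withdrawing food from both groups also keeps reduced eating from posing as a direct effect on Fasn. If the treatment did nothing to our targets, we would see no cycle shifts and ratios near one.

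So we should see Chop cross the threshold about two cycles earlier in treated liver, Fasn about two cycles later, and Atf6 and both references at about the same cycle as in controls. That gives ΔΔCt values of about −2, +2 and 0, and fold changes of about 4 for Chop, 0.25 for Fasn and 1 for Atf6, whether we normalise to Gapdh, U6 or their geometric mean.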